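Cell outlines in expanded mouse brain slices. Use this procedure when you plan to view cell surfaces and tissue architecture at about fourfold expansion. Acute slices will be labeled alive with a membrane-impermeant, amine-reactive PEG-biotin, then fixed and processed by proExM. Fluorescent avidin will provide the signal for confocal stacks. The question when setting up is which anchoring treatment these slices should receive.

Use standard Acryloyl-X (AcX) anchoring, and apply the fluorescent avidin after digestion.

Extra anchoring is worth considering when the outline comes from wheat germ agglutinin (WGA). That lectin's signal is poorly retained in expanded mouse brain under standard anchoring, even when the initial stain is bright. Biotinylated WGA with streptavidin acrylamide before gelation and a biotin dye afterward is brighter. Because results differ between labs, WGA users should compare it with their usual stain and a no-WGA control.

Here, the biotin is covalently attached to the tissue's own proteins, which AcX ties into the gel. There is no lectin to retain.

1. Label the live slices with PEG-biotin in a buffer free of primary amines. Amines in the buffer would compete with surface proteins for the reagent.
2. Wash out the unreacted reagent, then fix. Removing it first keeps it from reaching intracellular proteins once membranes become permeable.
3. Treat with AcX under the usual conditions. This gives the tissue proteins, including the biotinylated ones, groups that join the polymer.
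4. Infuse the monomer solution and let the gel set. The labeled proteins are now linked to the network.
5. Digest as usual and wash thoroughly. Digestion lets the tissue swell evenly, and washing removes protease that could damage the avidin.
6. Incubate with fluorescent avidin, avoiding free biotin, which would block its binding sites. Adding the dye at this stage spares it from polymerization and digestion.
7. Wash, expand and image. Set the exposure on the expanded gel, since fourfold swelling dilutes any label 64-fold.
8. Carry along a slice that received no PEG-biotin and image it at the same settings. It shows endogenous biotin and nonspecific avidin binding.

These slices need no streptavidin acrylamide. Process them with the ordinary AcX protocol.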